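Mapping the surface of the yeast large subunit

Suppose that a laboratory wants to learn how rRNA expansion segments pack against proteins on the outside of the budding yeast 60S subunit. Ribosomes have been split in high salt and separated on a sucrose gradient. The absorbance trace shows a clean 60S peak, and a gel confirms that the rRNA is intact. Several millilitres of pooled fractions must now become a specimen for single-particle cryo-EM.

Although sucrose lowers image contrast, some should stay with the sample throughout. Free subunits deprived of it can aggregate or become disordered at their surface, even on continuous carbon. The core may still refine to about 2 Å, concealing damage to the very features under study.

Dilute the pool once, sixfold, to 12% sucrose and 90–100 mM KCl in buffer containing magnesium. Each solute's concentration in the diluent is (6 × target − pool)/5. Ultrafilter to about 2 µM, with no sucrose-free washes. Immediately before freezing, dilute tenfold into sucrose-free grid buffer, leaving 200 nM subunits in 1.2% sucrose.

Should an expansion segment be absent from the map, prepare the sample again with more sucrose before calling it flexible. Compare reconstructions from equal numbers of particles, both filtered to about 6 Å. Density that returns was probably lost through handling.

These amounts rest on limited experience with human 60S, and the protective mechanism is uncertain. For yeast, screen concentrations on either side of 1.2%, watching both clumping and contrast.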